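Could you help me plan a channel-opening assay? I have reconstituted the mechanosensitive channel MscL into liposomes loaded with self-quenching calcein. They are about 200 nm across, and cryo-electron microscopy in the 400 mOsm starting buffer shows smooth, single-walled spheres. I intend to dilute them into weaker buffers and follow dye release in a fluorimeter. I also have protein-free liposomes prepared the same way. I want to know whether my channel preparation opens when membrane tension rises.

Osmotic dilution suits this job. It becomes unreliable in folded cells such as neutrophils, which can apparently release spare membrane without a lasting tension increase. There, neither swelling nor its biological effects prove a rise, and since labs disagree, you would need to check tether force yourself. Your liposomes are already smooth spheres, so water entry must stretch them.

Prepare outside buffers from 400 down to 200 mOsm in steps of 25. Record baseline fluorescence I₀ in isotonic buffer, fluorescence I after the downshock, and I_max after adding detergent, all at equal lipid concentration. Fractional release is (I − I₀)/(I_max − I₀).

Run the protein-free liposomes through the same series, and work in the range where they stay sealed. Additional release from the channel liposomes in that range supports opening by tension.

For scale, use T = ΔP·r/2, where r is the radius and each mOsm of difference supplies about 2.5 kPa. The imposed gradient gives an upper limit, because incoming water dilutes the contents and open channels release solute.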